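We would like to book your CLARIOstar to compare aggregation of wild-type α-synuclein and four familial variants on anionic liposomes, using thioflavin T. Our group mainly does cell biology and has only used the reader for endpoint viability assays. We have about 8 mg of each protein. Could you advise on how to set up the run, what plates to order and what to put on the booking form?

Plan for weeks of reader time. On DMPS vesicles, G51D can stay flat for over a week and E46K can pass through false plateaus before both far outshine wild type, so stopping early can reverse your ranking.

I'd run a wild-type pilot first, then compare all five proteins on one plate at 30 °C without shaking, since shaking promotes aggregation independently of the lipid. Your 8 mg is enough, as a 100 µL well at 100 µM uses about 145 µg.

1. Order black, clear-bottom, non-binding, half-area 96-well plates, such as Corning 3881, and foil seals.

2. Prepare fresh 30 to 40 nm DMPS vesicles by sonication or extrusion above the lipid's transition temperature, at around 50 °C. Use 20 mM sodium phosphate, pH 6.5, because salt weakens binding. DOPS mixtures are more physiological but may give little aggregation.

3. Isolate monomer by size exclusion into the same buffer shortly before use, and measure its concentration by absorbance at 280 nm. Treat all five alike, as traces of aggregate can outweigh a mutation's effect.

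4. For the pilot, use 100 µM protein, 50 µM ThT and 0.01% sodium azide with 50, 100, 200 and 400 µM lipid. A large lipid excess suppresses aggregation by depleting free monomer.

5. Run triplicates, including protein without lipid, lipid with dye, and dye alone. Fill the outer wells with water and seal firmly to limit evaporation.

6. Read from the bottom every 20 minutes, with excitation near 440 nm and emission near 480 nm. Use enhanced dynamic range if available, or set the gain so the wild-type plateau reads under 1% of full scale, or late rises may saturate.

7. Repeat the comparison three times with fresh preparations, and compare half-times for each rise, since ThT brightness can differ between variants. Include spare wells for circular dichroism and electron microscopy at 200, 400 and 600 hours, as structure can change while ThT is flat.

On the form, request a continuous 96-hour slot for the pilot and put "kinetic fluorescence, bottom read, 440/480 nm, 30 °C, no shaking, sealed plate, do not interrupt". Add a contact number and declare recombinant human α-synuclein, checking fibril decontamination with your safety officer. Book 600 hours (25 days) for the first comparison and record at least 400. These timings are approximate and assume 200 µM DMPS, so let your slowest variant set the length of the repeats.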